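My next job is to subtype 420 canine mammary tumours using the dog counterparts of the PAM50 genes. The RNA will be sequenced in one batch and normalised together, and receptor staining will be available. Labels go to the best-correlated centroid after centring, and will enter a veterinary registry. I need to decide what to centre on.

Batch differences are the obvious worry, but there will be only one batch. I'm more concerned that the standard recipe measures every case against one randomly picked set. A result can repeat beautifully while depending on an arrangement nobody varied. Vesicle fusion signals can replicate, then weaken when the dyes are swapped between vesicle populations, possibly because dye moves without fusion.

My unvaried arrangement would be the reference subset. In human tumours, near ties between centroids let about 5% of calls flip between large receptor-matched draws. I suspect the registry would inherit similarly arbitrary labels.

I'll classify first against medians from 100 or more tumours, calculate log2 gene means per subtype across all 420, then recentre the original values on their unweighted average and classify again. That leaves about 1% disagreement in human RNA-seq. To learn whether dogs benefit, I'll compare pairwise agreement across ten random starts, before and after recentring.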